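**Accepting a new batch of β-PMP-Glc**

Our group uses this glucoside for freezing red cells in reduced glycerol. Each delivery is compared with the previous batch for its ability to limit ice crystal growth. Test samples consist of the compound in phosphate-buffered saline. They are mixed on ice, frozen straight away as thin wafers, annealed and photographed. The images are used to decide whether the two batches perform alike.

Rejecting these images because the samples were mixed cold would waste a valid run.

1. Check the sample contents. Cold or omitted preincubation can make this glucoside harm slowly frozen red cells, but these wafers contain no cells to injure.
2. Freeze the fully dissolved samples promptly as usual, since no uptake or membrane interaction is needed.
3. Match concentration, annealing time and temperature, because each affects crystal size.
4. Divide each batch's mean grain area by that of saline alone and compare the ratios. Smaller values mean stronger inhibition.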